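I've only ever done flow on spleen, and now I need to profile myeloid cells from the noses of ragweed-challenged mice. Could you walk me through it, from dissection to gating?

The main differences from spleen are that you'll need an enzymatic digest and will get far fewer cells, often a few hundred thousand leukocytes per nose. Practise on two spare mice, and bring a spleen along as a staining control.

Collect at a fixed time, typically 24 hours after the last challenge. Euthanise and perfuse with 10 ml of cold PBS, then remove the head, skin, lower jaw and incisors. Peel off the palate, which takes the nasal lymphoid tissue with it. Split the skull along the midline and lift the mucosa from the septum, turbinates and lateral walls under a dissecting microscope. Avoid crushing the surrounding bone, because its marrow will flood your sample with neutrophils.

Mince in 1 to 2 ml of RPMI with 2% serum, 1 mg/ml collagenase IV and 0.1 mg/ml DNase I, and shake at 37°C for 30 minutes. Pipette to disperse, add cold buffer containing 2 mM EDTA, filter at 70 µm and spin at 400 g for five minutes. Lyse red cells briefly if needed, and skip density gradients, which lose granulocytes.

Stain with a fixable viability dye in PBS, block with anti-CD16/32, then stain for 25 minutes on ice for CD45, CD11b, Ly6G, Siglec-F, Ly6C, CD64, CD11c and MHC II. Add counting beads before acquisition so you can report cells per nose.

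Gate live CD45-positive singlets, keeping the scatter gate generous. Within CD11b-positive cells, take Ly6G-high neutrophils first, since some nasal neutrophils express Siglec-F. Eosinophils are then Siglec-F-positive with high side scatter. From the remainder, identify Ly6C-high monocytes and CD64-positive macrophages. Find dendritic cells as CD64-negative, CD11c-high, MHC II-high cells, including the CD11b-negative ones.

Include saline-challenged mice, unstained nasal cells and fluorescence-minus-one controls for Siglec-F and CD64, because eosinophils and macrophages autofluoresce. If viability is poor, shorten the digest first. If saline noses contain many B cells and Ly6G-intermediate neutrophils, suspect marrow contamination.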